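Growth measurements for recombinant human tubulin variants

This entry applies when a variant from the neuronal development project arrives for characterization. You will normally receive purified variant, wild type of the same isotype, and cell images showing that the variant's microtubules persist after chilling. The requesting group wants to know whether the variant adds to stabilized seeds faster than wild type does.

1. Establish where wild type elongates seeds in your buffer, because concentrations used for yeast tubulin will not transfer.
2. Titrate pure variant from that range to well under a third of it. This is the key step, since a variant that favors assembly may polymerize in solution at standard loadings and look inactive on seeds.
3. Wherever it grows, measure several concentrations and fit rate against concentration as v = kC − b. Compare the slopes, k, because they reflect apparent on-rates even when the usable ranges are separate.
4. If no loading works, compare a 1:1 mixture of variant and wild type with pure wild type at identical totals. Choose totals whose halves are too low for wild-type growth, so that an inert variant would leave seeds bare.
5. Test wild type alone at half the highest total. Support for mixing is slim and comes from yeast, so credit the variant only if this control fails while the mixtures grow.
6. Repeat independently, and attribute mixture rates to the mixture, because effects need not be proportional.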